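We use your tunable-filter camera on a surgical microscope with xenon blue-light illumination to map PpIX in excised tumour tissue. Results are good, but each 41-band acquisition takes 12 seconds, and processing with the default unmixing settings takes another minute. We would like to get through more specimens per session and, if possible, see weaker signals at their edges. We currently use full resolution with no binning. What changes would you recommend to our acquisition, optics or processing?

I would start with 4 × 4 binning, fewer bands and a linear fit. Binning collects 16 times the signal per output pixel and leaves a sixteenth as many spectra to process, so your minute should fall to a few seconds. Try a quarter of your present exposure, checking that bright tumour stays below about 80% of saturation. The noise benefit is greatest with on-chip CCD binning, but is still worthwhile on CMOS. Use 2 × 2 if the binned pixels would exceed about 0.2 mm on the tissue.

Next, cut to about 20 bands, with 5 nm steps from 615 to 650 nm and 10 nm steps elsewhere from 600 to 720 nm. That preserves the main peak, photoproducts, the 705 nm band and some background. Test this first by dropping bands from existing data and comparing the edge estimates. Together with the shorter exposure, it should bring acquisition to roughly 2 to 3 seconds, depending on filter switching and readout.

For the optics, use the shortest practical working distance, open any iris and send as much light as possible to the camera port. Check the lamp hours too, since xenon output falls with age. If edges remain faint, a 405 nm LED with a clean-up filter, mounted close to the specimen, is the upgrade I would buy. Block the blue light between scans, because PpIX bleaches.

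If the default unmixing is iterative, replace it with linear least squares using fixed PpIX and photoproduct spectra plus a straight background line. This takes one matrix multiplication, and you can refit pixels with negative fluorophore amplitudes under a non-negativity constraint. Otherwise, batch the processing while you load the next specimen. Either way, let the background slope take either sign. Xenon light leaking through the excitation filter can make it rise towards 720 nm, and a model that can only fall may underestimate faint PpIX. Check that non-tumour tissue leaves no pattern in the residuals.

For the weakest edges, spend some of the saved time on a second scan at four times the new exposure, using the short scan wherever it saturates. Judge detection against each pixel's fit uncertainty, since the limit varies with blood content. Retake darks and calibration at the new settings, and include non-tumour tissue to confirm that the extra signal is really PpIX.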